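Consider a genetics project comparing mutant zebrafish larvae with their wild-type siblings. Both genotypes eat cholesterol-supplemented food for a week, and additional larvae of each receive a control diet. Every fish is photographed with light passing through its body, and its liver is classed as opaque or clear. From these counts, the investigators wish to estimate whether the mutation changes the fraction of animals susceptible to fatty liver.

Droplets scatter light, and a liver is called opaque once that scattering becomes visible. Let p be the fraction of larvae that respond to the diet, and s(t) the chance that a responder looks opaque after t hours without food. Provided that controls stay clear, the expected opaque fraction is

f(t) = p × s(t).

Thus f estimates p only when s approaches one. In round terms, s is two thirds in fed larvae, only slightly higher after one day, and close to one after two. Richer food does not close that gap.

The ratio of f between genotypes equals the ratio of p multiplied by the ratio of s. An early difference could therefore reflect either susceptibility or speed of darkening.

It follows that all groups should spend about 48 hours in food-free water before being imaged at fixed settings. These values of s are loosely established and may differ in mutants, so follow individuals of each genotype at 0, 24 and 48 hours. Do not extrapolate to longer fasts, since starvation can itself cause steatosis and break the assumption of clear controls.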